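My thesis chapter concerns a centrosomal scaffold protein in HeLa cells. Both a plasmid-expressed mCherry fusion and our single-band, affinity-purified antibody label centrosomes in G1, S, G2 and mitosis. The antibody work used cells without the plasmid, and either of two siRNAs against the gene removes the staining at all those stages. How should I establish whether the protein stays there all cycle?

Most people would simply count stained centrosomes at each stage, and here that is right. Matching results can mislead when overexpression prolongs a fusion's stay and the antibody also recognizes some permanent neighbor. That possibility would call for movies of an endogenously tagged line. Your staining disappears with two separate siRNAs, however, so it reports the intended protein at its normal abundance.

Stage the cells, measure intensity beside a centrosome marker, and give cell numbers alongside the depletion images. You can then report residence throughout the cycle.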